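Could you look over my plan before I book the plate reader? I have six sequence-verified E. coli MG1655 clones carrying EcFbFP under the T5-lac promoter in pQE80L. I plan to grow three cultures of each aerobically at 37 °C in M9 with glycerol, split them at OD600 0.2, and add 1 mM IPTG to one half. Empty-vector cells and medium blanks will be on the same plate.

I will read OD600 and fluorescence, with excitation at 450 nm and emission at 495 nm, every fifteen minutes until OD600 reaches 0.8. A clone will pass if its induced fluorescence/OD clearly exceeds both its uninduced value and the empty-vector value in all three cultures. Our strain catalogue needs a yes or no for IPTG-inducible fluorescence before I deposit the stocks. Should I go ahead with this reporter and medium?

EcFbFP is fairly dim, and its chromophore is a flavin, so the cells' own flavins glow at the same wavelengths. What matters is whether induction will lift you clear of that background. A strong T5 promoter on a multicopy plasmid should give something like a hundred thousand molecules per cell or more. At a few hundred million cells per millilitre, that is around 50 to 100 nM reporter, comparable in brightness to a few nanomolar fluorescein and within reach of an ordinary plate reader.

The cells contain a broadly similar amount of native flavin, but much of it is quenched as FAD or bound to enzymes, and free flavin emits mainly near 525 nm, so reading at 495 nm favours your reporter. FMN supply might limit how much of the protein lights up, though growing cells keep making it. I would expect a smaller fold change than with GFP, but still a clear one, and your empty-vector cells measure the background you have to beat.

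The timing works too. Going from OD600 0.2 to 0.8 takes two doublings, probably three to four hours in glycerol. You will have a dozen or more readings in that time. Does the signal need to follow the promoter faithfully across them? If the protein were degraded, or FMN supply fell behind synthesis, fluorescence/OD could drift downward while the promoter stayed fully on. That would be a real problem if you were measuring promoter strength or interpreting the shape of the time course. Your catalogue asks only whether IPTG makes the cells fluoresce, and a signal that drifts while staying clearly above both controls still answers yes.

The rest of the design suits that question. M9 avoids the fluorescent ingredients of rich broth, glycerol does not interfere with IPTG induction, and pQE80L carries its own lacIq to keep the uninduced signal low. Splitting each culture gives you a matched comparison for any leakiness, while requiring all three cultures to pass guards against an odd well.

Go ahead and book the reader, keeping EcFbFP, M9 with glycerol and your pass rule as they are.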